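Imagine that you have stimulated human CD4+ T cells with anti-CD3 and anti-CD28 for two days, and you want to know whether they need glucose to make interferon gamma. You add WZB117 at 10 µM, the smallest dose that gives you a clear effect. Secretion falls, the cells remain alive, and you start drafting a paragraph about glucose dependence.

First measure respiration and glycolysis together, from 1 to 100 µM, against vehicle. Record oxygen consumption before and after the drug in glucose-free medium containing glutamine, then add glucose and read acidification. Why bother? WZB117 can lower respiration at 1 µM, yet needs around 100 to shut down glycolysis, so your gentle dose may be hitting mitochondria. Reports are mixed, so check your own cells. Keep only a dose that strongly suppresses glycolysis while sparing respiration and viability. There may well be none, in which case you should withdraw glucose and add it back.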